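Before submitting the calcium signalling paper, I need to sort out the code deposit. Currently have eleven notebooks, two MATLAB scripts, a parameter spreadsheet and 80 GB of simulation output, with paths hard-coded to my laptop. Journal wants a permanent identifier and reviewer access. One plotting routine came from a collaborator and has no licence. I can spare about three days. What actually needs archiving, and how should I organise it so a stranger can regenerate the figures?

Archive the code, parameters, irreplaceable inputs and data behind each figure on Zenodo. Omit simulation output that can be regenerated.

1. On day one, ask your collaborator for written permission to license the routine, and replace it if that stalls. Sort everything needed into code, parameters, data and figures folders, make paths relative, and export the spreadsheet to CSV.
2. On day two, write one script per language that redraws the figures from saved data. Add a README mapping figures to scripts, with software versions, seeds, simulation commands and run times. Use MIT for code and CC BY for data.
3. On day three, have a colleague run it on another machine, then upload it. Publish for a DOI, or reserve one and give reviewers a private link.

If rerunning takes weeks, deposit the full output separately, checking size limits first.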